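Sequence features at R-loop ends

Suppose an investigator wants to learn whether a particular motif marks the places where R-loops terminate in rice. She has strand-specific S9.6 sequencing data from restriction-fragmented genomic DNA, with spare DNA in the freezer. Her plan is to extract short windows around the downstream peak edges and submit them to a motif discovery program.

Because the DNA was restriction-fragmented, these windows will chiefly reveal restriction sites. Meaningful windows require cleavage at the junction itself. Mung bean nuclease provides this, digesting the displaced strand while leaving the hybrid mostly whole. S1 is not interchangeable with it, since misplaced ends and poorer strand-specific maps would corrupt the search.

She should digest spare DNA overnight at 37 °C, titrating around 5 U of mung bean nuclease per 100 µl. After purification, sonication and S9.6 sequencing, she can center her windows on read-start pileups.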